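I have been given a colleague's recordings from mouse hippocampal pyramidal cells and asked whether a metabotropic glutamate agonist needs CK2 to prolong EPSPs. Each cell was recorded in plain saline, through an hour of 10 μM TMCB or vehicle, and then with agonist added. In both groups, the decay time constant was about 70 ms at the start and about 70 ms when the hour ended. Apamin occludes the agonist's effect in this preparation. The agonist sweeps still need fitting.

Can I take a smaller response in TMCB at face value? That reading goes wrong when a CK2 inhibitor lengthens EPSPs by itself, which can happen even with SK channels blocked. The agonist then has little room to slow them further, and dividing by the treated baseline makes this look like a blocked pathway. In that situation I would need to measure apamin-sensitive current under voltage clamp.

These cells, though, went into TMCB at about 70 ms and were still there an hour later. The agonist has as much room as it does in vehicle, and normalization has no shift to conceal. I will do the ordinary decay analysis.

1. I will apply the same recording quality criteria to both groups, with treatment labels hidden.
2. I will average sweeps from the last five minutes before agonist and from a fixed window after it has equilibrated.
3. I will fit the falling phase of each average with an exponential, using the same fitting rules throughout.
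4. I will calculate each cell's percentage slowing as 100 × (τ_agonist/τ_before − 1).
5. I will estimate the difference between TMCB and vehicle with a 95% confidence interval, allowing for cells that came from the same mouse.
6. I will plot the raw time constants beside the percentages. Experience with these inhibitors differs among labs, so readers should be able to check our steady baseline for themselves.

If TMCB clearly reduces the slowing, I will report support for a CK2 contribution, with the apamin result linking the response to SK channels. If the groups respond alike, I will say that we found no evidence of a CK2 requirement, and use the interval to show how large a partial role remains possible. The existing recordings can answer the question I was asked, so I can start fitting today.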